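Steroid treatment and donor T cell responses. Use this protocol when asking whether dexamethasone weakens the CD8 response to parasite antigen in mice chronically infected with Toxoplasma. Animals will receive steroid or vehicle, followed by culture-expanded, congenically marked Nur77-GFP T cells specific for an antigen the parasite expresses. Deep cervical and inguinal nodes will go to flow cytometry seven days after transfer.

1. Label donors with CellTrace Violet at 10 μM for 20 minutes at 37 °C, because division will be the endpoint. Chronic toxoplasmosis in mice includes at least one model where day-seven GFP barely distinguishes antigen from no antigen, yet about half the donors fully dilute dye with it and a tenth without. An unchanged GFP signal therefore cannot show that the steroid is harmless.
2. Include time-matched, parental-strain infections under both steroid and vehicle. The drug could alter background division too.
3. Inject 4 to 5 million cells intravenously, 5–6 weeks after infection, keeping the dose equal across groups.
4. On day seven, record the fully diluted fraction and donor counts. Counts help because steroids can affect lymphocyte survival and distribution.
5. Subtract the parental fraction for the same treatment and node type. Never subtract inguinal from cervical values, since in that model the two are similar even when donors respond.
6. Compare the resulting differences. If the difference is clearly smaller with dexamethasone, report reduced antigen-dependent division among the recovered donors.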